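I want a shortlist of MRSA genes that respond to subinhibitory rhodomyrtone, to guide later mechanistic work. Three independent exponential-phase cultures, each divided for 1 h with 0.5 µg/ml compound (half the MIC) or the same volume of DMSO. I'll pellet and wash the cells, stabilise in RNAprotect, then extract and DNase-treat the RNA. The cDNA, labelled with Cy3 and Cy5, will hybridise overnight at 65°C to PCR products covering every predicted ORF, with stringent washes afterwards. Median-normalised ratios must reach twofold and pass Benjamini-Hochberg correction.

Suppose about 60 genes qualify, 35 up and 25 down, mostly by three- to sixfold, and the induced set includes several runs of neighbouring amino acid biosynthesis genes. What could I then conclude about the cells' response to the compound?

The runs of neighbouring biosynthesis genes are the telling detail. Bacterial pathway genes are often transcribed together as operons, so real induction should raise them in blocks.

Could the array itself create that pattern? Differences between Cy3 and Cy5 are usually modest and most troublesome for faint spots, making them a poor explanation for three- to sixfold shifts across several operons. Cross-hybridisation requires substantial sequence similarity, especially at 65°C with stringent washes, and adjacent genes encoding different enzymes would each need their own spurious partner. Median normalisation would mislead if much of the transcriptome moved one way, but 60 genes is only about 2% of roughly 2,700, with changes in both directions. These effects might alter a borderline entry, but are very unlikely to account for the main result. Splitting each culture and matching the DMSO also ties the differences to the compound.

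The conclusion would be that one hour at half the MIC of rhodomyrtone produces a reproducible, selective transcriptional response in this strain, including coordinated induction of amino acid biosynthesis. That suggests the cells are adjusting amino acid supply or demand, whether as an immediate or a downstream response to the compound. The 60 genes are a sound shortlist for mechanistic work. Group them by operon, pathway and known regulator, and begin with the most strongly induced biosynthetic operons, asking whether disrupting them or supplying their end products changes susceptibility.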